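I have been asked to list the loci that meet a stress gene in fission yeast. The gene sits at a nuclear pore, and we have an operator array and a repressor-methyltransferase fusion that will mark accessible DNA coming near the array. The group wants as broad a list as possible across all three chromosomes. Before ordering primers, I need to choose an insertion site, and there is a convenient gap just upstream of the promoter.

That gap could cost me partners. In budding yeast, arrays within about 3 kb of a pore attachment detect several-fold to over tenfold fewer distant contacts than arrays 6–9 kb away, while local counts barely change. This isn't established for fission yeast, so I'll build close and offset arrays at the same anchor, matching induction, sequencing depth and no-array controls. If the offset array reproducibly finds more distant contacts with similar local counts, I'll survey with it and list those contacts under its own position instead of the gene's name.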